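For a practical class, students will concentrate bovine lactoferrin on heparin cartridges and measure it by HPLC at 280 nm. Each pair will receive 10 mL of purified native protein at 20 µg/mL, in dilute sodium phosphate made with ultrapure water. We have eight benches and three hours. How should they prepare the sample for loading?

**Best answer:** Putting a capture step before a measurement raises the question of whether other things in the sample will keep the target from binding. In dairy foods, lactoferrin may associate with other ingredients, and calcium inhibits its attachment to heparin, so results can run low. Labs differ on how much is lost, and anyone testing a food should check spike recovery in that product.

Those losses need food components or multivalent metals in the solution, and yours supplies neither. Urea and detergent would have no matrix to loosen, and EDTA no calcium to remove.

Have the students load the solution as supplied, wash, and elute with buffer containing 1 M NaCl. Read the eluates against standards of 10–250 µg/mL.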